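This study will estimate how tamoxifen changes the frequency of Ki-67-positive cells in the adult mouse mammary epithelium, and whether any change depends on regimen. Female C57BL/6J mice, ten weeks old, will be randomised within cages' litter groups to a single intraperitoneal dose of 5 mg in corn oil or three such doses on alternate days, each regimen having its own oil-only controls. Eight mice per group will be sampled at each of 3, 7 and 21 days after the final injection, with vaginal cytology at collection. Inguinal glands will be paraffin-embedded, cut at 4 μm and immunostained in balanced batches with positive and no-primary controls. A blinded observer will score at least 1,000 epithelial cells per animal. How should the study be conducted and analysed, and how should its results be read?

A difference in the Ki-67-positive fraction between tamoxifen-treated mice and their matched oil controls will be read as an effect of that regimen at that time. A change at day 3 or 7 that has gone by day 21 will indicate a transient response, while a rise following an early fall will suggest rebound.

Age could undo this reading if the glands were still in pubertal growth, because tamoxifen might stall ductal elongation and leave proliferating end buds after the controls had finished. That would require substantial growth to remain at dosing. By ten weeks, however, C57BL/6J females have been sexually mature for weeks, their ducts have essentially filled the fat pad, and terminal end buds have largely regressed. Too little pubertal growth remains for its delay to explain an appreciable rise, so the age is appropriate.

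Injections, collection and staining will be balanced across the twelve groups, totalling 96 mice, and fields will be sampled systematically across each gland. The mouse will be the experimental unit. Positive and total counts will be analysed by beta-binomial regression with treatment, regimen, day and their interactions, accounting for litter, cage and staining batch. We will report the six tamoxifen-versus-oil differences with confidence intervals, adjusting tests for multiplicity. Regimen dependence will be judged by comparing those differences directly, rather than by noting that only one reaches significance. It will describe each regimen as a whole, including cumulative dose and time since first exposure.

Oestrous stage will be reported and examined secondarily. The primary model will not adjust for it, since altered cycling is part of tamoxifen's effect.

The straightforward interpretation holds: differences from matched controls will estimate how tamoxifen changes the frequency of Ki-67-positive cells in adult mammary epithelium, and the interaction will show whether that change depends on regimen.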